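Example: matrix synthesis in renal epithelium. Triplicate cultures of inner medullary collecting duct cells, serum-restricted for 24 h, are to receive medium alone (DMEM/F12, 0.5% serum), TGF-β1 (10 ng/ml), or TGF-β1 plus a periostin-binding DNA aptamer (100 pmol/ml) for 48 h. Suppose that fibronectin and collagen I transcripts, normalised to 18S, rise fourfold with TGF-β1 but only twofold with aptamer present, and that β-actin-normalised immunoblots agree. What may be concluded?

Your aptamer wells differ from the TGF-β1 wells in containing foreign DNA as well as a periostin blocker, so consider whether they might simply be less healthy. The dose is 100 nM, which is modest for an oligonucleotide given without transfection reagent. Cell loss would also largely cancel on normalisation, because it removes 18S and β-actin along with the matrix products. Toxicity would have to halve matrix expression relative to both references in the surviving cells, which is unlikely at this exposure.

A sequence-independent effect on signalling would not cancel in that way. However, the DNA would have to neutralise much of a near-saturating TGF-β1 dose, or substantially inhibit its pathway, and nothing here suggests either. A scrambled oligonucleotide of matching chemistry would test this if you want a firm claim of specificity.

You can conclude that the aptamer attenuates TGF-β1-induced fibronectin and collagen I expression at both transcript and protein levels. It halves the stimulated level, removing about two-thirds of the rise above baseline. The likeliest explanation is that periostin contributes to the response. The remaining induction need not be periostin-independent, since blockade may be incomplete.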